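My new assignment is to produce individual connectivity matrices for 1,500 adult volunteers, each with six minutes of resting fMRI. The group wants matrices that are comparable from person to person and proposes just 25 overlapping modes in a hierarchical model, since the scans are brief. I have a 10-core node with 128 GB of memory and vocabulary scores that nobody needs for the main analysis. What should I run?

I should fit 150 modes alongside the proposed 25, both in stochastic PROFUMO, and let held-out prediction choose. Keeping the count low for comparability can backfire. With this many adults, the larger fit can make connectivity far more similar across people, even from brief scans. I can't call that accuracy, since it might come from shrinkage toward the group prior as well as from losing spurious edges.

The node should cope with the 90–100 GB needed, and I'll book nine days. I'll smooth to 5 mm FWHM, which, like my cutoffs and selection rule, is simply a workable choice.

Requesting 150 doesn't mean getting 150. The classic version can leave only about 40, and even the stochastic one needs checking. I'll count non-empty, non-artefactual modes at both levels, treating subject-to-group map similarity under about 0.1 as noise and over 0.99 as reversion to the prior.

After pairing maps, I'll keep every edge among matched and added modes, as Fisher-transformed partial correlations with Tikhonov parameter 0.01. I'll deliver whichever set predicts vocabulary better in cross-validation.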